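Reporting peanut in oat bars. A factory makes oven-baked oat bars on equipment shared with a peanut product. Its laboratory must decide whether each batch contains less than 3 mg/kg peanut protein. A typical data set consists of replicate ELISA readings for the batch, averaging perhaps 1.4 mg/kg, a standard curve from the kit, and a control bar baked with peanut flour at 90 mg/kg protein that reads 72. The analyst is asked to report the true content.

Such readings arise from the portion of protein that remains extractable and recognisable after baking. This portion, the recovery, can shrink with concentration, even when recipe and oven are unchanged. Neither unbaked kit standards nor close replicates reveal this. Here the control's 80% recovery implies 1.75 mg/kg, whereas a trace recovery of 40% would imply 3.5, a failure. The batch should therefore be held.

Recovery must be measured around the limit. Add a diluted peanut premix before baking to give a blank and about 1.5, 3, 6 and 15 mg/kg, calculated on finished weight. Extract these incurred references repeatedly with the samples. Use one factor only where mean reading divided by true content stays constant. Elsewhere, plot reading against content, join neighbouring points with straight lines, and read off the sample, never going below the lowest reference. Release requires a reading lower than that of an independently made 3 mg/kg bar by more than the measurement uncertainty.

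Evidence for the decline is limited and its cause unsettled, so each laboratory must establish its own curve.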